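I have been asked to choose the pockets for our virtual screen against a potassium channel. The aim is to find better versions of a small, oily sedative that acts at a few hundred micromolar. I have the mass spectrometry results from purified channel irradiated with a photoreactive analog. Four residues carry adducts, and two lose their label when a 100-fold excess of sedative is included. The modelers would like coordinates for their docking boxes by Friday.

Sending only two boxes could exclude a real pocket from the whole screen. Our weak sedative may fail to displace a tighter probe, or may fit beside it, so the other two sites remain unresolved. I will request a titration at 3, 10, 30 and 100 μM probe and favor sites that label early and plateau. Among those, protected sites lead, and unprotected ones follow if structures or functional data support them. I will dock both compounds before drawing boxes, since the pocket can lie 5–11 Å from the adduct.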